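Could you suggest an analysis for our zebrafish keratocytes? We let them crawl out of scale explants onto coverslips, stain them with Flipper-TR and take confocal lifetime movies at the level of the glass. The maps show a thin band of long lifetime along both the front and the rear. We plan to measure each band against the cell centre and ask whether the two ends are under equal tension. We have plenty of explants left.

First, set aside the outer 2 µm and compare what lies further in. Glass-adhered membrane reads roughly 0.25 ns below free membrane, and the bottom slice catches free membrane rising at the perimeter. This gives both ends a band regardless of actin, so your plan would make the rear look tense.

Separate advancing, quiet and retracting sectors at ±0.2 µm/min. Plot lifetime against inward distance to 10 µm or more where the cell allows, then compare slopes and absolute lifetimes. Expect a nearly straight decline behind a pushing front and a low plateau at the rear.

Use spare explants for a baseline, arresting actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Read the true band width from where that curve levels off, and subtract the curve from untreated profiles of similarly shaped cells at each distance.

These sizes come from mammalian cells, so confirm that your keratocytes stop moving, and check the offset in upper plasma membrane about 3 µm higher.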